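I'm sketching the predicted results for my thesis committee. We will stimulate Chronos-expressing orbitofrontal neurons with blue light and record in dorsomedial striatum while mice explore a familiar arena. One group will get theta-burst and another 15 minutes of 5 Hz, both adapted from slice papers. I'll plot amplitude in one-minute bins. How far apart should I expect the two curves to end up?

Both predictions are inherited from a preparation unlike the one you will use. What a stimulus does in a dish may or may not recur in an alert animal. Slice rules would have you draw one curve rising and one falling, and you might then blame your equipment if they overlap.

They may well overlap. In this pathway in awake mice, both protocols can leave responses near control levels. What does produce a large change is five minutes of 60 Hz, and that change is depression. The evidence is slim, and slice protocols work for some labs in other circuits, so present this as something to test.

Add a 60 Hz group and a time-matched group given only test pulses. Record 30 minutes before and after induction, and judge each curve against that control before building later experiments on any protocol.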